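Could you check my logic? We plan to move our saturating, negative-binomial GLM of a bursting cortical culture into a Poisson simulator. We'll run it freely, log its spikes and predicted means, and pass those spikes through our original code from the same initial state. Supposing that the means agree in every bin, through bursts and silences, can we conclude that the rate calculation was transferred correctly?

You are swapping the noise in a self-exciting system, which matters when chance dips are what release it from saturation. In these GLMs, negative-binomial zeros probably end bursts. Thus Poisson sampling with unchanged parameters gives frequent, longer bursts, whereas a Poisson refit gives very few.

To mislead you, though, that effect would have to give your two programs different spike histories. Yours receive the very same spikes, and each mean is a deterministic function of that history. An overlong burst is equally overlong for both.

So yes, agreement would verify the rate calculation over the activity tested. Run it with the Poisson sampler as planned, and compare the means bin by bin, allowing for rounding error.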